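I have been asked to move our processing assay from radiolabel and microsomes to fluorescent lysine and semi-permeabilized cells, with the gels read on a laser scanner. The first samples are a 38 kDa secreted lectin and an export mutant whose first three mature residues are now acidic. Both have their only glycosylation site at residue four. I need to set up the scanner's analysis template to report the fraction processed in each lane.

I could draw one "processed" box across both lanes, but that assumes the products weigh the same. Acidic residues ahead of an intact sequon can stop glycosylation while cleavage proceeds normally. Wild type can get its glycan even with the export receptor binding next door during translation. My mutant could therefore land 2–3 kDa lower, outside the box, whatever label I use.

So I will identify the bands first. I need the acceptor asparagine changed to glutamine in wild type, in the mutant and in a cleavage-blocked construct. All five go on one long gel, with and without proteinase K. Only protected bands count, since untranslocated precursor can pass for glycoprotein.

If the mutant lines up with both cleavable glutamine versions, below wild type, I will box it as cleaved and unglycosylated. If it sits above its own glutamine version, it has a glycan.

The evidence for this loss is narrow and labs' results vary, so I will also digest with Endo H. Any band that drops was glycosylated.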